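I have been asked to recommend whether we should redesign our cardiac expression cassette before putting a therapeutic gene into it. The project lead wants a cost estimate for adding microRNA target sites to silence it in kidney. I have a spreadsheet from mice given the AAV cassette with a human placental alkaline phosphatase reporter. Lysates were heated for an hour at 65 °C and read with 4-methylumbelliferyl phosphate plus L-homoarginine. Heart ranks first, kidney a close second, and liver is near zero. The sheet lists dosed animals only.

Before I price a redesign, I need to know whether there is any renal expression to silence. Mouse kidney can carry plenty of its own phosphatase activity through both the heating and the inhibitor. That makes background my leading explanation for the second-place ranking. If I am right, microRNA sites would leave the reading unchanged, and we would have rebuilt the cassette for nothing.

My first request is therefore tissue from several vehicle-treated mice of the same strain and sex. I will run every organ beside the dosed samples. The quiet liver cannot stand in for a kidney control. Nor can I borrow a correction factor, since the evidence comes from small numbers of male C57BL/6 mice and gives no magnitude.

I will convert slopes to enzyme amounts with placental phosphatase standards and divide by protein. For each organ, I want the dosed mean minus the vehicle mean, with a confidence interval. A wide kidney interval would mean that weak expression could still be hidden.

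I also need fixed pieces of each organ, stained whole and in sections, with vehicle tissue and a known positive. If only frozen material remains, I can measure reporter mRNA.

The recommendation then follows from both readouts. An excess over vehicle, backed by stain or transcript, makes the redesign worth costing. Similarly high values in both groups with negative staining mean that I remove kidney from the specificity ranking, explain why, and advise that these data give no reason to redesign. If I cannot get controls, I will mark kidney unresolved and ask to defer the decision.

Finally, I will request vector genome qPCR on liver and any other silent organs, because silence supports promoter restriction only where the vector arrived. My advice will cover this capsid, route and dose alone.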